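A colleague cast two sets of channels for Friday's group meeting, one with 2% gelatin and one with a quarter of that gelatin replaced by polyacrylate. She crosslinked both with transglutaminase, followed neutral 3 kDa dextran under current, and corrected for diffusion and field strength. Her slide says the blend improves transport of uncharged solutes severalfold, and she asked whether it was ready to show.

The claim holds only for 3 kDa. Even gels this dilute can discriminate by size, and in opposite directions. At 70 kDa, mobility may fall by half in gelatin yet rise by half in the blend, making the advantage about three times what her slide suggests. Support for this pattern is thin and labs differ, so she should check by running 3, 10 and 70 kDa dextrans in at least three channels per gel. She should then calculate mobility as (field-on speed − field-off speed)/field strength and show one blend-to-gelatin ratio per size.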